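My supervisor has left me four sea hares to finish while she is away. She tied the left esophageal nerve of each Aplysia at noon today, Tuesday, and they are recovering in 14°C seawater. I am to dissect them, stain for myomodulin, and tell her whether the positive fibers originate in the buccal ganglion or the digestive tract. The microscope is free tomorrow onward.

I should fix at noon on Friday, a full 72 hours after surgery, and look for where staining has disappeared. Tomorrow is tempting because fast transport predicts a bright collar by then, but none may ever form, and even Thursday could be ambiguous. Severed fibers fade slowly, probably as they degenerate.

Against the intact right nerve, a dim ganglion stump would indicate mainly gut neurons, and a dim gut stump would indicate central ones. Support for this interval is slim, so I will check it by keeping one animal longer.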